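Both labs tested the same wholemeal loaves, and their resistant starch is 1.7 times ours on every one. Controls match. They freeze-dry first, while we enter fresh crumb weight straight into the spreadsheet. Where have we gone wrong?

You are almost certainly reporting per 100 g of fresh bread, while they are reporting per 100 g of dry matter. Wholemeal crumb is a little over 40% water, and 41% gives a factor of 1.7. The controls match because they are fairly dry powders in both labs, so your assay itself is probably fine.

To confirm it, weigh about 5 g of crumb in duplicate, dry it at 105 °C to constant weight (usually overnight), cool it in a desiccator and reweigh. Divide your result by the dry matter fraction, so that 1.0% at 41% moisture becomes 1.0 divided by 0.59, or 1.7%. If your spreadsheet has a moisture cell, it is probably blank or zero, and filling it in does the same job. Just don't apply the correction twice.

Use crumb that has been kept sealed, as bread left out will have lost water. If none remains, the other lab's weights before and after freeze-drying will give a good estimate. Ask whether they included crust, which is drier, and whether they corrected for the few percent of water left after freeze-drying.

If a gap survives the correction, look at sample handling, since starch retrogrades as bread ages, especially in the fridge, and drying and milling can shift the result too. Run some of their freeze-dried powder in your lab. Getting their number would place the remaining difference in preparation.

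Otherwise, no digestions need repeating. Agree on one reporting basis, and from now on weigh out a moisture sample whenever you weigh crumb for the assay.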